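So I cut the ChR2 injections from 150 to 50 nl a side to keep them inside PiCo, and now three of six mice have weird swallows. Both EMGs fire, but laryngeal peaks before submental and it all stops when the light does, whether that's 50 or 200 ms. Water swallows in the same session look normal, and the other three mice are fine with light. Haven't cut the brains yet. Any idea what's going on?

My best bet is that 50 nl left sparse or lopsided expression in those three. Partial PiCo recruitment can fire both muscle groups in reversed order, possibly because the swallow pattern generator is incompletely engaged. A real swallow runs to completion once triggered, whereas yours tracks the light. Normal water swallows show that the pattern generator and electrodes are fine.

Small injections are less forgiving, so expression may also be off center. If this is ChAT-Cre, labeling in the neighboring nucleus ambiguus could explain the early laryngeal peak. A misplaced or lossy fiber is next on the list.

Before perfusing, check tip power, then run a power series on each side and both together, during or just after inspiration, when swallows are likeliest. If more light produces a properly ordered sequence that outlasts a short pulse, recruitment was marginal. With 5 to 10 ms pulses at 10 to 20 Hz, fixed latencies of a few milliseconds with one response per pulse favor fairly direct motor drive. Whether cell number or asymmetry matters more is uncertain, so see if one-sided light reverses the order in your good mice. Then count labeled cells per side and map fiber tips in all six, blind to response, with ChAT staining to locate ambiguus.

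If expression is centered but thin or uneven, try 75 to 100 nl, watching the meniscus and waiting five to ten minutes before withdrawal. If it's displaced, fix the coordinates first. Failing that, return to 150 nl with an intersectional ChAT/Vglut2 approach for specificity. For now, give events that peak in reverse and lengthen with the pulse their own category. Calling them swallows inflates swallow probability, and calling them ordinary laryngeal activation hides the abnormality.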